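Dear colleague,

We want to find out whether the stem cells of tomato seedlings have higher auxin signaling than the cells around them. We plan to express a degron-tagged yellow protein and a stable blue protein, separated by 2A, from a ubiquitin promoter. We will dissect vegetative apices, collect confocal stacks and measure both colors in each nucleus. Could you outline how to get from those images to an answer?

The most important addition is a line showing what your ratio looks like without hormone-triggered degradation. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP reads lower at the center although it has no degron. The reason is unknown, as is whether sensors share the effect. Your species, stage and promoter all differ, so you need your own baseline. Without it, you could credit auxin with a low ratio that has another source.

1. Transform a degron-free control alongside the sensor. Keep the promoter, fluorophores and linker, and give both proteins a nuclear localization signal. A hormone-insensitive degron makes a closer match, but use it only as an extra, because one such construct has been reported to be silenced in the meristem.

2. Check expression in the generation you will image.

3. Acquire and process both lines identically. Calculate yellow/blue for each nucleus in a single cell layer, and align the apices on their centers, using a stem cell marker if you have one.

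4. Divide every ratio by the mean for its image, and inspect sensor and control maps side by side. This equalizes scales without removing a dip. Dividing one map by the other is an unvalidated correction that assumes both lines have the same bias.

5. Apply auxin and confirm that the sensor's ratio falls while the control's stays put.

6. Look for an independent readout of signaling. A FRET measurement of hormone concentration would not be enough by itself, since degradation also depends on receptors.

If the tomato control is flat, take the sensor map as it stands. If the center shows less signaling than its neighbors, a central dip cannot have produced that result, so keep it. If both lines dip centrally, report the signaling there as possibly inflated, and call it high only when independent evidence agrees.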